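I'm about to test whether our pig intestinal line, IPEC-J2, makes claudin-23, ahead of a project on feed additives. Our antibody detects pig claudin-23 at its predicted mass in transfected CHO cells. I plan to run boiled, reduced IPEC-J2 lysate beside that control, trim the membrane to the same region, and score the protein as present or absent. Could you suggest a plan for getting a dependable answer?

Leave the membrane whole. An endogenous claudin can migrate far above its transfected counterpart, even when boiled and reduced. That is untested for your pig cells, but trimming could turn it into a false negative.

Introduce two independent shRNAs against pig claudin-23 into separate cultures, and grow a non-silencing control to the same confluence and differentiation. Blot all three across roughly 15 to 250 kDa and image the entire lanes. Score the protein as present if a band weakens with both shRNAs, whether or not it aligns with the CHO band, and follow that band in your feed project.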